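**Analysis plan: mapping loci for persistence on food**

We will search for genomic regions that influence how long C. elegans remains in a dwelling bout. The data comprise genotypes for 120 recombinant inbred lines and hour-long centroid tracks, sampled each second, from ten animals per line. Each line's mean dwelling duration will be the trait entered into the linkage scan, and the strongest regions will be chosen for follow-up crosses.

Bouts will come from a hidden Markov model with Student's t emissions (ν = 5), covariance pooled across states, and switching fixed at Δt/τ. Gaussian emissions let isolated outliers end bouts despite log-like scaling, so we could end up mapping how trackable each line is.

Inputs will be asinh-transformed, noise-scaled speed and acceleration, whose correlation helps identify dwelling. A reversal indicator (successive velocities with v₁·v₂ < 0) will replace turning angle, which is unreliable at low speed. Because τ affects durations, we will repeat the scan at 86,400 s and 300 s.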